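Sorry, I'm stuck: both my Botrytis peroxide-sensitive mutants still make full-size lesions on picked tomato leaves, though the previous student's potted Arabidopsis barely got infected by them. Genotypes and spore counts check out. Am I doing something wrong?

I doubt you're doing anything wrong. Picked tomato leaves can largely hide defects that Botrytis antioxidant mutants show on intact Arabidopsis or bean. Too many spores, rich broth or late scoring can also mask them, as can pregermination, which makes spores more oxidant-tolerant.

Run the parent and both mutants on potted Arabidopsis using the student's exact protocol, alongside potted bean and attached and picked tomato leaves, about ten per treatment. On tomato, try 5 µl drops at 10,000 and 100,000 spores per ml in quarter-strength potato dextrose broth, keep them humid, and measure at 48 and 72 hours. Count failed infections too, and test for a strain × host interaction over three runs.

The cause is unsettled: a defect on attached tomato points to detachment, while one only on the other plants suggests host or inoculation method. If it appears nowhere, recheck peroxide sensitivity and go back to frozen stocks. Your tomato result may stand, but only for that assay. If Arabidopsis confirms the defect, test whether a burst-impaired RBOHD line helps the mutants proportionally more than the parent, implicating host oxidants.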